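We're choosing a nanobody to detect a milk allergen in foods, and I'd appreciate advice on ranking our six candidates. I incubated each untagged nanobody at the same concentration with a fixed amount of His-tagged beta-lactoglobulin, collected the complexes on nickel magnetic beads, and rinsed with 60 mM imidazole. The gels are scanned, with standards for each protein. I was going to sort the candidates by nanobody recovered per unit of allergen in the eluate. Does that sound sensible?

Rank them by pmol of nanobody recovered with allergen minus pmol recovered on bare beads, keeping inputs and handling identical. A good binder may help the tagged allergen stay put during imidazole rinses, so your proposed ratio could hide part of its lead over weaker candidates. List allergen recovery in a separate column, and add a tube containing allergen but no nanobody. The effect may not occur in your system. If repeated runs show that all six candidates leave allergen recovery at that tube's level, you can reasonably divide by it.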